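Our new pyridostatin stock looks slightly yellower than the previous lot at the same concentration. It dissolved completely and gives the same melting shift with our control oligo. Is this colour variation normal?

Yes, a slight difference in colour between lots is normal, and I'd carry on using it. Traces of coloured impurities can tint a concentrated stock at levels too low to matter. Complete dissolution and an unchanged melting shift with your control oligo are good evidence that the compound is behaving as it should.

Do glance at the label to see whether both lots are the same salt form, since the formula weight differs between salts and affects how much solvent you add. Note the lot number and colour, then store single-use aliquots protected from light at minus 20 degrees, or minus 80 for longer periods. I'd only investigate, by LC-MS or with a fresh vial, if the stock keeps darkening, develops a precipitate or starts giving a smaller shift.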